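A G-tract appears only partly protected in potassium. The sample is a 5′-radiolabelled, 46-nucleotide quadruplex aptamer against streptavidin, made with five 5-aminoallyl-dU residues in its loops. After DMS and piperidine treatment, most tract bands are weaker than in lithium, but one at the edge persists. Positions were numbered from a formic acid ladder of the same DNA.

The persistent band may belong to a loop residue. Aminoallyl-dU breaks in both the DMS and formic acid reactions after piperidine, so treating it as silent thymine misnumbers the gel and can understate protection.

Using the known sequence, reassign ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU. Then reassess the tract using its guanines only. Because the supporting evidence is slim, settle any remaining doubt by probing an all-thymine counterpart, which should show gaps at the substituted positions.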